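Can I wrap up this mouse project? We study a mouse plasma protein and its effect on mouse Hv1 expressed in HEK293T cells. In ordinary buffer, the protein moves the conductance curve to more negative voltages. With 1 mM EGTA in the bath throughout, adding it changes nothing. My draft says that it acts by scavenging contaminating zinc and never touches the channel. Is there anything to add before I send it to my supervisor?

That conclusion goes beyond your data. EGTA can itself shift Hv1 activation by roughly −40 mV in HEK293T cells, so a protein that binds directly may find gating already saturated. Scavenging and binding can both produce your result.

The size of this masking needs checking for the mouse channel. Compare absolute half-activation voltages in buffer, protein, EGTA and protein plus EGTA at identical pH. Plotting only the change from each baseline conceals what EGTA did.

Then run the discriminating tests, recording without chelator:

1. Align the mouse and human channels and make the equivalent of human H140A. Verify that zinc inhibition weakens. If the protein still works fully, simple scavenging becomes unlikely.
2. Mutate the S3–S4 loop, or replace it with one from an insensitive homolog. Changes at the equivalent of H193 are ambiguous because it coordinates zinc.
3. Measure association by FRET with and without EGTA, including an unrelated protein of similar mass. Association can survive when the gating effect vanishes.

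For now, write that the effects are not additive and the mechanism remains open.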